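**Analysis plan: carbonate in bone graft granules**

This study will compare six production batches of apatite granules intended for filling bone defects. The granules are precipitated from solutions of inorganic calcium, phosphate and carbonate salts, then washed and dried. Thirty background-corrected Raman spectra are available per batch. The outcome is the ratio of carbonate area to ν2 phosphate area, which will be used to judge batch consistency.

We will integrate the ν2 phosphate band directly above a straight baseline. The anchors will sit near 370–378 and 495–505 cm⁻¹, and the same integration limits, enclosing the whole band, will apply to every spectrum.

Direct integration becomes biased in bone tissue, where organic matrix produces a shoulder near 393 cm⁻¹. There, the shoulder needs its own Gaussian alongside four phosphate Gaussians, and only the phosphate areas are counted. These granules are made entirely from inorganic salts and contain no collagen, so there is no matrix shoulder to separate. An organic component could only pick up noise or real mineral signal.

For each spectrum, we will divide the carbonate area by the integrated ν2 area. We will then report the mean and spread for each batch, treating its spectra as repeated measurements of that batch.

We will also record the ν1 phosphate width. Relative ν2 area increases with poorer crystallinity, so any marked difference in width will be considered before a change in ratio is attributed to carbonate.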